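When you measure black carbon (BC) in biomass smoke with a soot particle aerosol mass spectrometer (SP-AMS), you would expect small carbon clusters to dominate, so that the upper cutoff hardly matters. In smoldering smoke, however, C₅⁺ and larger clusters make up about 90% of the apparent BC signal, led by C₅⁺ itself. Summing all clusters gives a higher ratio of BC to organic aerosol (BC/OA) than thermal-optical analysis does.

The likely reason is that the 1064 nm laser chars organics. Ordinary organic interference, such as C₂H₄O₂⁺ overlapping C₅⁺ at m/z 60, could also explain the excess.

Either way, calculate BC/OA for smoldering smoke using only C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48) for BC. This brings laser-on BC/OA into agreement with thermal-optical values in both smoldering and flaming smoke, although its accuracy for absolute BC mass isn't established.

The excess occurs in fresh laboratory smoke from beds containing duff or damp, compacted, pine-dominated litter, at a modified combustion efficiency (MCE) just below 0.80, with both laser and tungsten vaporizers running. For more flaming smoke, at MCE 0.90–0.94, the full sum still works. The behavior at intermediate MCE, in aged or ambient smoke, or with other fuels, instruments or laser settings isn't established, so check your own setup.

1. Start with thermal-optical BC/OA from parallel filters as your reference. Use NIOSH-870, correct for adsorbed vapor, and take BC as elemental carbon and OA as 1.8 times organic carbon. BC/OA approaches zero in smoldering smoke, so even this value distinguishes poorly among smoldering burns.
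2. Compare high-resolution C₅⁺ and larger clusters per unit OA with the laser on and off in one smoldering sample. If they persist with the laser off, try refitting the peaks or subtracting the laser-off signal, scaled to laser-on OA. Resolved peaks present only with the laser on point to charring or real refractory material.
3. Compare BC/OA from both your usual sum and C₁⁺–C₄⁺ with the filter value.

If neither sum agrees, use the filter value. If your usual sum already agrees with the filter, keep it. If only C₁⁺–C₄⁺ agrees, stop at C₄⁺.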